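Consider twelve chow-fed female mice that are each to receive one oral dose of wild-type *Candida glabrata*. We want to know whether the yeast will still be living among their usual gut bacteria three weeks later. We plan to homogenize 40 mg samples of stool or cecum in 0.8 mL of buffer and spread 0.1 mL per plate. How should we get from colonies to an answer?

A quick reading of blank dilution plates would declare the mice uncolonized and prompt antibiotics, disturbing the bacteria we meant to keep. Yet untreated mice can carry about 10³ CFU/g in the cecum at three weeks. Work out what that looks like on agar.

1. A sample of mass m grams and burden B contains Bm colony-forming units.
2. Assuming even dispersal in homogenate volume V, their concentration is Bm/V.
3. Diluting by a factor D and spreading volume v gives an expected count n = Bmv/(DV).
4. Rearranging gives B = nDV/(vm).
5. One colony from undiluted material sets the detection limit. Taking V as 0.8 mL, this is 0.8/(0.1 × 0.040), or 200 CFU/g.
6. A burden of 10³ CFU/g thus gives five colonies undiluted, and an average of half a colony after tenfold dilution.
7. Assuming that units land independently, the chance of an empty plate is exp(−n). That is under 1% undiluted but about 60% at tenfold dilution.

So we must plate undiluted homogenate. Halving the buffer or pooling counts from two plates lowers the limit to about 100 CFU/g.

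Arithmetic cannot tell us whether our mice will retain the yeast. Laboratories get different results, for unknown reasons, and some see clearance in days to two weeks. We should use these twelve as a pilot on plain water, giving each 10⁸ viable cells and housing saline controls apart.

Since early colonies may come from inoculum in transit, sample stool repeatedly through day 21 and then plate the cecum, using chromogenic Candida agar. Since an average of positive counts hides animals that lost the yeast, report the fraction positive with log CFU/g.

With a viable dose and this sensitivity, persistent blanks count as real clearance. We will adopt the model if most mice reach a plateau and are positive on day 21 while controls remain negative.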